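Scoring lost cells and severed axons is supposed to reveal neuronal injury. In young adult worms expressing APOE4, it misses damage to egg-laying neurons, whose axons stay continuous but become crooked for unexplained reasons. More generally, a test tied to one possible outcome overlooks cases that end differently.

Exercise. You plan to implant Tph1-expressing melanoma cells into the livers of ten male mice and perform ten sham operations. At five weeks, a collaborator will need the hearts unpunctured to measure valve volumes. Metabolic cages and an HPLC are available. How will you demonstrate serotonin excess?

Solution. The substance of interest has several possible fates, and watching just one risks undercounting it. An injured axon need not break, and surplus serotonin need not become 5-HIAA, the metabolite measured in patients. Mice can also glucuronidate it. That may explain why their urinary 5-HIAA can resemble sham values while the right heart valves grow, falsely suggesting inactive tumors.

Assay the serotonin in urine, which also spares the heart. Collect from each mouse for 24 hours before termination and freeze promptly. Expect trace concentrations, so establish the quantification limit with pilot sham urine. Compare groups using ln(serotonin/creatinine). Results elsewhere are uneven, so record 5-HIAA as a secondary measure and test how well each follows right-sided valve volume in your own animals.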